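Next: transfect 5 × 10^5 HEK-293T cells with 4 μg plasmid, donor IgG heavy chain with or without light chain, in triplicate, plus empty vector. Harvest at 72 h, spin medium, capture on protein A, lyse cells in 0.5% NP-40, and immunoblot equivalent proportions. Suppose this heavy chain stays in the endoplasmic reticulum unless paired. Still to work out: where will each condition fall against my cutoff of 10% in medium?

Your fraction is medium signal divided by medium plus lysate, and the two parts are handled differently. Only the medium passes through protein A, so incomplete capture lowers the fraction and does not cancel. Serum IgG can compete for resin, and most human IgG3 binds poorly, but an ordinary protein A-binding subclass with sufficient resin should be recovered well. If the true secreted fraction were 50%, recovery would have to fall to about 11% to bring it down to your cutoff. On the other side, NP-40 could leave aggregated heavy chain in the pellet, shrinking the denominator particularly when light chain is absent. However, BiP-bound heavy chain is generally extractable, and even losing half would only turn a true 2% into about 4%.

Ruptured cells could also release retained heavy chain. Spinning would not remove the soluble material, its Fc could bind protein A, and empty vector would not control for it. To cross your cutoff, though, the intact chain released and recovered would have to exceed one ninth of that remaining in the lysate. In a reasonably healthy culture I would roughly expect a few percent at most, since some stays in the pelleted debris or is degraded. A faint band is therefore plausible, while exceeding 10% would probably take substantial, visible cell death.

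I expect heavy chain alone to fall below 10%, with a strong lysate band and little or nothing in the medium. Heavy plus light chain should be well above 10%, probably with most of the signal in the medium, because pairing releases the chain from BiP and secreted antibody accumulates over 72 hours. Empty vector should give no specific band in either fraction, so use it as background and do not assign it a percentage.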